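A microtubule touching a particle on an electron microscope grid looks like a binding partner, but may simply be stuck to the plastic film. Film blocked only on ice can still hold microtubules, possibly because warming uncovers new sites.

Likewise, the growth factor FGF1 can cling, for unexplained reasons, to the agarose beads that carry its receptor, making defective receptors seem competent. In each assay, the support contributes binding that gets credited to the specimen.

**Exercise**

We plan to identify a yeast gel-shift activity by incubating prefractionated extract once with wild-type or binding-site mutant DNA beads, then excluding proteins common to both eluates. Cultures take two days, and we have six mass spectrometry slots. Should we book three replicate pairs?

**Solution**

This comparison also relies on a support, whose many weak contacts retain molecules without recognising them. Sticky yeast proteins may pose as partners, like the stranded microtubules. Some factor may settle on mutant beads, as FGF1 does, and be excluded. Replication would repeat that bias.

Unlike those assays, this one seeks an unknown in a mixture, so clean the mixture first. Incubate half with mutant beads and half with wild-type beads for an hour in the cold, then give each supernatant fresh beads of the other type. This preclears both and strips factor from the control. The benefit is unproven in yeast, so book replicates only once gel shifts show activity surviving the first mutant beads, largely removed by the first wild-type beads, and present only in the wild-type final eluate.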